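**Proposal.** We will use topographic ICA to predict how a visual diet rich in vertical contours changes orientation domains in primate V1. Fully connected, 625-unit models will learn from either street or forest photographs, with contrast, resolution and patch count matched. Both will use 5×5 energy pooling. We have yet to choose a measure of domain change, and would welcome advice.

**Review.** Readers will first ask whether image quality differs between the diets, which your matching addresses.

My concern is that a prediction about tissue will come from a self-arranged array. Wherever an algorithm chooses which elements sit together, its patches may exist only in that seating plan. They transfer to tissue only if both keep the same relation to the outside world.

V1 maps the visual field smoothly, whereas topographic ICA does so only in fragments. Street scenes might enlarge the grid's vertical patches while vertical units remain interspersed with all the others across the image. You would predict expanding domains when the model had merely made more vertical filters. Expect scrambling with ordinary natural scenes, and check it for both of your collections.

I recommend defining domains in visual space. Fit Gabors, reject those with mean absolute error over 12.5% of the filter's range, and place the remainder at their fitted centers without smoothing. Using four, five and six orientation classes, calculate each class's Kullback–Leibler divergence from a regular lattice. Find its percentile among 10,000 random sets with the same number of points, since class sizes may differ between diets. Also shuffle orientations among the fixed centers to control for uneven placement. Promise a comparison of domain sizes only if clustering exceeds both baselines.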